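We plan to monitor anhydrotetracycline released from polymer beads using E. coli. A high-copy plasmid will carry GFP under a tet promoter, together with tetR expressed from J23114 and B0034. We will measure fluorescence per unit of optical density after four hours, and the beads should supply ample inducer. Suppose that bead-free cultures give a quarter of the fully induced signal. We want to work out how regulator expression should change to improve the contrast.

Begin with what produces light in an uninduced cell. The promoter fires when its operator is vacant. Let R be the free concentration of active TetR and K its dissociation constant. In a simple one-site model, the vacant fraction is

f = K/(K + R).

After subtracting autofluorescence, the signal is Ff, where F is the fully derepressed output. Ample inducer takes f close to 1, so the induction ratio is approximately

F/(Ff) = 1 + R/K.

A background of one quarter corresponds to R/K = 3. Tripling free TetR makes R/K = 9 and lowers the background to one tenth. Cutting it to a third raises the background to one half.

There are sensors in which less regulator helps. Strongly expressed BjaR activates its promoter in E. coli without inducer, so weakening its translation reduces leak. That argument requires a protein whose binding turns transcription on. TetR binding turns it off, and every plasmid copy needs its operators covered.

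The conventional remedy therefore stands. Keep B0034 and give tetR a stronger promoter.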